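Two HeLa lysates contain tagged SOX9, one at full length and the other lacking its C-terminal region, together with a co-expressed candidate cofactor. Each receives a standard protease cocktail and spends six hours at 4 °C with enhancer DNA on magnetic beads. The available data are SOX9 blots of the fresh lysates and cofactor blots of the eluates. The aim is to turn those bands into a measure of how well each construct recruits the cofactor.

Most people would divide bound cofactor by starting SOX9. But below saturation, bound cofactor ≈ recruitment strength × starting bait × bait survival × available cofactor. That quotient therefore confuses recruitment with survival, and truncations can degrade selectively despite cold and cocktail. Push survival toward one by adding the proteasome inhibitor MG-132 to every lysate at 20 µg/mL. This dose has only slight support, from Oct4, so verify that whole-reaction signals hold from start to finish. Then divide bound by input cofactor, which each construct may alter, and compare at similar bait recovery on a site whose configuration permits recruitment.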